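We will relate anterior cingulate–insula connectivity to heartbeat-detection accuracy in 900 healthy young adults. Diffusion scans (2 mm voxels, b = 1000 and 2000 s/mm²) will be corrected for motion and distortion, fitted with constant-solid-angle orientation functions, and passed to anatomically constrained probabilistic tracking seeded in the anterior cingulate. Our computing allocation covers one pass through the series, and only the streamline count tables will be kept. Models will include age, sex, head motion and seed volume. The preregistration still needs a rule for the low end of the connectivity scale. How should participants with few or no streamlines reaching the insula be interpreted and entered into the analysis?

A streamline count works best as a graded measure in large, coherent bundles that tracking recovers in nearly everyone. Your pathway is less accommodating. Primate tracing supports cingulate–insula connections, but streamlines leaving the anterior cingulate must escape the cingulum, cross callosal and corona radiata fibres, and reach the insula through thin capsular white matter. At 2 mm, they can easily be diverted at each stage. Constant-solid-angle functions help with crossings but may miss a minor fibre population, and anatomical constraints reject implausible streamlines without recovering missed ones. In a healthy adult, a zero therefore means that tracking failed to find the route, and cannot establish that the connection is absent.

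Motion and seed size could also lower counts, but your corrections and covariates reasonably address those. Excluding low counts would select participants on the measure of interest, while adding a constant and taking logarithms would let an arbitrary choice shape the slope. If zeros are occasional, a negative binomial model can accommodate them.

The more serious possibility is that most participants will sit at or near zero. I cannot predict that fraction for your pipeline, but if it is large, the variation may mostly reflect sampling noise and the geometry of competing tracts. Having 900 participants would not make that a valid connectivity measure. With one pass and only count tables, you could neither inspect the routes nor track again.

I would therefore hold off finalising the rule until you have run about 20 participants, blind to heartbeat accuracy, keeping their streamlines and tracking each twice. That costs at most about 4% of the allocation. Require anatomically plausible routes and repeatable counts clear of the floor in most of them. If they pass, retain every scan that meets independent quality criteria, zeros included, and model counts against accuracy and your covariates with an offset for seeds launched, interpreting low values as low tracking yield. If they fail, revise the tracking first, because otherwise you risk spending your only pass on a measure that no rule for zeros can rescue.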